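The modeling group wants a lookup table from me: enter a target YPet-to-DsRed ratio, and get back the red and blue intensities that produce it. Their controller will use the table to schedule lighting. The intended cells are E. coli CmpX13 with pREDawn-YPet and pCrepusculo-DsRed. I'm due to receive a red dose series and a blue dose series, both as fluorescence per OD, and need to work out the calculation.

The easy formula is ratio = Y(red)/D(blue), with one curve for each reporter. It requires DsRed to ignore red, and in these cells it doesn't. DsRed per OD is lower without red than with it. A blue curve collected without red would give too small a denominator under red, so the controller would undershoot its target ratios.

I should get the strain changed before building anything. With inverter-free pREDusk and pCrepusculo, each reporter follows its own color and the formula holds. The modelers need to know that red will now lower YPet and that its ceiling falls about sevenfold. I'll restrict the table to moderate blue, as very strong blue may trigger either red circuit.

I'll request both reporters over a full red-by-blue grid, from zero to the working maxima, using the controller's pulse schedule. Once each is flat along the other color's axis, I'll fit Y and D, choose blue for the desired DsRed, and solve Y(red) = target ratio × D(blue).

Keeping pREDawn would take a passing grid in triplicate. I'll build the table on pREDusk.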